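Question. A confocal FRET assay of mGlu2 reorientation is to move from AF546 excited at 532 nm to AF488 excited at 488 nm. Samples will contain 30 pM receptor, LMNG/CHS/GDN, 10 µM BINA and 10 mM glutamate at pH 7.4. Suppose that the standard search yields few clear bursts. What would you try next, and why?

Model answer. The mixture is being observed at a new wavelength, where other components may contribute signals indistinguishable from the target's. Similarly, products formed after S-nitrosoglutathione breaks down can absorb where it did, disguising its disappearance. Here BINA vastly outnumbers the receptor, so faint emission could submerge bursts, and a sound preparation might be discarded as poorly labelled.

BINA is known to raise background at 488 nm, probably by fluorescence, despite working at 10 µM with green excitation. I would lower it to 1 µM, using a tenfold weaker stock. In saturating glutamate, that keeps bursts distinguishable without sacrificing reorientation. Protein-free blanks at 0, 1 and 10 µM should confirm the source and show whether the new background lies well below the search threshold.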